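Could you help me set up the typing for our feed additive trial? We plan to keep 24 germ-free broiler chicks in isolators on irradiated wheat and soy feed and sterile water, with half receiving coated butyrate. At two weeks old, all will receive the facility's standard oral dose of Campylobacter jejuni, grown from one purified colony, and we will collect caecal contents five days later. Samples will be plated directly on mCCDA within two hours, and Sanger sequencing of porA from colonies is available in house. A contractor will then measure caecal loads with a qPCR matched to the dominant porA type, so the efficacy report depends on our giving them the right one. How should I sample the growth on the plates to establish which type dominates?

How much you need to sample depends on whether the birds could carry more than one type. In a conventional flock, a few colonies could misrepresent a mixed infection. Your chicks are germ-free, their feed and water are treated, and the dose comes from one purified colony, so a second strain has no route in short of a containment failure.

Could the type change within the birds? C. jejuni varies rapidly through slippage in homopolymer tracts, but that mainly affects other surface structures and does not change the porA allele. Point mutations in porA can arise, although one would need a very large advantage or a severe bottleneck to dominate a bird within five days. A bottleneck would not produce the same replacement independently across birds, and there is little time for a specific antibody response.

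Could butyrate favour a different type? It may change caecal load or porin expression, but neither alters the sequence your contractor will target. Selection of a porin mutant is conceivable, and sampling both arms would reveal a widespread replacement.

The plates deserve a thought too, because mCCDA contains cefoperazone and deoxycholate, and porA encodes the major porin. These agents may reduce recovery of stressed cells, but biasing the type requires different types to be present initially. Direct plating within two hours also limits die-off and avoids competition in enrichment broth.

Ordinary colony picking is therefore enough. Take one well-isolated colony from each bird's plate, covering both arms and every isolator, sequence porA in both directions, and compare the reads with the sequence from the challenge culture. This establishes the dominant type across the trial without plate sweeps or many picks per bird. Send the contractor the confirmed sequence itself for matching the qPCR.

I expect all, or very nearly all, of your isolates to carry the inoculum's allele, and I am highly confident that it will be the dominant type in both groups.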